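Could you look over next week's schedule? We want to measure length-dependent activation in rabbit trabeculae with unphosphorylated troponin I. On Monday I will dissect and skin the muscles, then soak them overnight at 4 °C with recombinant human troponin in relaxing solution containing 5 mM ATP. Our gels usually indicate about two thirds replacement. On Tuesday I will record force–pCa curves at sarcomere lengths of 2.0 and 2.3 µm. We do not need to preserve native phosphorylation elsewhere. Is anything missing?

Add a lambda phosphatase treatment on Tuesday, directly before your first curve. A night with ATP can leave fresh trabeculae with close to one phosphate per troponin I. Some belongs to the remaining native protein, and the rest is probably put on the incoming protein by kinases that survive skinning and work despite the cold. Treating on Monday would give them all night to undo your effort, while inhibitors would remove none of the existing phosphate.

Prepare rigor buffer from 25 mM imidazole, 153 mM potassium propionate, 1.5 mM MgCl₂, 10 mM EGTA and 1 mM DTT. Once the exchanged muscle is mounted, rinse it in this three times to clear ATP. Rinse three more times in a version containing 1 mM MnCl₂ and no EGTA, which would otherwise bind the enzyme's manganese. Incubate in that version with 3,000 units/mL lambda phosphatase for an hour at room temperature. Finish with three washes of ten minutes each in relaxing solution, set your first length and start recording.

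This advice rests on a little rat data, and nobody has identified the kinase, so check your rabbit tissue by Phos-tag Western blot. Include fresh, exchanged and treated muscles, plus a treated one held for the duration of both curves. Load standards for each species, because bands with different phosphate counts can overlap. Add the monophosphorylated signal to twice the bisphosphorylated signal and divide by total troponin I signal. You want less than 0.1 after treatment. With two thirds replaced, exchange alone should leave one third of the fresh value, and any excess suggests overnight kinase activity.

Expect higher calcium sensitivity and a shallower curve, with little change in maximal force. Myosin-binding protein C, troponin T and the regulatory light chain will also lose phosphate, so describe your result as length dependence in broadly dephosphorylated muscle.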